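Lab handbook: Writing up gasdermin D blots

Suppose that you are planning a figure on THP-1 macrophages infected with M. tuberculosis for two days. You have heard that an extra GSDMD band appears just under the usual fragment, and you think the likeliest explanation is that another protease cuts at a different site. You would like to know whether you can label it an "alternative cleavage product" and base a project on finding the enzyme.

You cannot state that as fact. These cells do give two GSDMD bands at 30–32 kDa, with only the upper matching the pore-forming fragment. A different cut is plausible but unproven, because the lower band could also be the canonical fragment trimmed or modified in dying cells or lysates.

1. Treat differentiated THP-1 cells with 100 ng/mL LPS for 4 hours and 20 µM nigericin for the next 30 minutes. This supplies the canonical fragment for comparison.
2. Run that lysate with infected and matched uninfected samples on the same 12% Bis-Tris gel. Approximate size cannot distinguish the bands, and detection by two antibodies shows only that both come from GSDMD.
3. Quantify only the co-migrating band as the canonical fragment, since it alone matches the reference.
4. List the other as unassigned, and say whether including it affects your conclusion. Call it neither active nor inactive, because pore formation by it is unsettled.
5. Keep alternative cleavage as a hypothesis in the discussion, and make establishing the band's identity your first aim before hunting for an enzyme.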